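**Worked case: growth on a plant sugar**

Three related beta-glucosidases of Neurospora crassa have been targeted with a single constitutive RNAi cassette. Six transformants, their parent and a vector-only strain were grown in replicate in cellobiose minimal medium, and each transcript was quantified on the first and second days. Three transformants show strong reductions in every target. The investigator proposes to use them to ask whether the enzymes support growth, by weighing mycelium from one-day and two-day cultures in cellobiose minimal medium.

The proposal is sound. Selection from cultured mycelium becomes unreliable when the trait will be scored in another environment, particularly inside a host. Family members may be regulated differently there, and some can lose their silencing or surpass the parent's expression. Here, growth is scored in the medium and at the ages already used for the RNA measurements. The existing data thus describe the relevant state of the fungus, and no further screen is needed.

Inoculate the three chosen transformants and both controls at equal spore density, preparing at least three cultures per strain for each harvest. Collect the mycelium, dry it to constant weight, and compare each transformant with the controls from that day. Parallel flasks can supply material for the usual confirmation of transcript levels and total beta-glucosidase activity.

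Interpret the weights in the ordinary way. A deficit shared by the independent transformants, and absent from the vector-only strain, supports a role for these enzymes in growth on this medium. If growth is unchanged, consider how much enzyme activity remains before concluding that they are unnecessary.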